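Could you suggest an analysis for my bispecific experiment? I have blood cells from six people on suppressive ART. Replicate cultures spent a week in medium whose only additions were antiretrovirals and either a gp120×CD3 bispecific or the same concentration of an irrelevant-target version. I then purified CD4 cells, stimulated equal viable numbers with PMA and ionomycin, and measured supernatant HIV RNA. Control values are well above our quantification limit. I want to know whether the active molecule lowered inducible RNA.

Compare active with control directly in each donor. Calculate the percentage reduction as 100 × (1 − active/control) from replicate medians, apply a rank test, and report all six donors.

Vehicle and agonist-only arms become necessary when cells are pretreated with a PKC agonist, which can weaken the later response and conceal a bispecific's effect. Your first week contained no latency-reversing stimulus, and PMA came only at readout, so your two arms suffice. Describe any decrease as reduced inducible RNA, since this measurement alone cannot show that infected cells died.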